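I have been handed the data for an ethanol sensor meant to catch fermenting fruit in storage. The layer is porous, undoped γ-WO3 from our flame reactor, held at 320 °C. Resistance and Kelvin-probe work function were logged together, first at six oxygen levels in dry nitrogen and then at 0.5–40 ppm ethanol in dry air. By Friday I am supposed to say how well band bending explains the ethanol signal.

My instinct is to make the oxygen run my ruler, but that requires oxygen to change nothing except band bending. On this kind of WO3, resistance against work function can double back even in dry gas. Molecularly adsorbed oxygen might be altering surface dipoles, though that explanation is unproven.

So I will confirm the rig with SnO2, then plot R and φ separately against oxygen. Unless both climb reversibly and ln R is linear in φ, those points stay unfitted.

The ethanol run may still be well behaved, because its oxygen level never changes. I will fit it alone to ln(R/R_air) = Δφ/(mkT), measuring Δφ from clean air and taking kT = 51 meV. The thin evidence for expecting a line concerns acetone, so I need to inspect my residuals. A line with m near one would be consistent with depletion control, while a value far below one would suggest something more.

Even a perfect line could conceal a proportional dipole term. Without a validated reference, Friday's answer will be ethanol's own slope, with that caveat.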